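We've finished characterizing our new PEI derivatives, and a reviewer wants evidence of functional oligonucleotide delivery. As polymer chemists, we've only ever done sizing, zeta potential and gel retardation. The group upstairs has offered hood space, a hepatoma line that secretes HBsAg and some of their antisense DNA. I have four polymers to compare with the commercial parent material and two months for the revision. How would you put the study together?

I'd measure HBsAg knockdown with one antisense oligo your neighbors have validated, pairing every formulation with a scrambled oligo of matching length, chemistry, dose and N/P ratio. That control matters because PEI toxicity and the oligo backbone can both lower secretion. Even in healthy cells, branched PEI complexed with unmodified oligos of about 20 to 40 bases can lower HBsAg regardless of sequence, and your derivatives may differ in this. Include untreated cells, free oligo and polymer alone, though none reveals that effect, plus Lipofectamine delivery of both oligos as a positive control and carrier check.

Spend two weeks learning culture, confirming biosafety requirements (some lines release infectious HBV) and getting the positive control working. Seed about 10,000 cells per well in 96-well plates. Next day, complex polymer and oligo in HEPES buffer for 20 minutes and apply for four hours. Replace the medium again at 24 hours to clear earlier antigen, then run an HBsAg ELISA and viability assay at 72 hours, diluting samples into the linear range.

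In weeks three and four, screen all five polymers at N/P 5, 10 and 20 with 100 nM oligo in triplicate. Choose each polymer's best ratio by knockdown relative to scrambled, with viability above 80%.

In weeks five to seven, compare those formulations in three independent experiments, confirming knockdown by RT-qPCR, since an HBsAg drop alone doesn't prove antisense activity. Normalize to each scrambled control and compare with the parent by ANOVA with Dunnett's test, leaving a week to write.

If knockdown proves troublesome, luciferase splice correction in HeLa pLuc/705 cells is a good fallback. Fluorescent uptake alone won't establish functional delivery.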